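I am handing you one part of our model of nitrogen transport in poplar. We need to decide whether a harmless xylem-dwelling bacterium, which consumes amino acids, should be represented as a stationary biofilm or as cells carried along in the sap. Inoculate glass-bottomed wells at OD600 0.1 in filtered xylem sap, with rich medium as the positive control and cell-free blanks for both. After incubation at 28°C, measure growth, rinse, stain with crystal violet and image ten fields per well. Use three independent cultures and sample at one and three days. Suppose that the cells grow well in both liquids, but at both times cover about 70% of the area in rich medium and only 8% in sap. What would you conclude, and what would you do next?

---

My first instinct is to read 8% as cells that prefer to drift, but let me trace what got counted. A cell lands in still, filtered sap, multiplies and meets glass. We then rinse away everything loose and stain what remains. The number tells us how much glass carries rinse-resistant material.

Could the cells simply be starving? They grew well, so that won't explain it. Could the stain have failed, or the strain be unable to attach? The 70% in rich medium answers both, and the blanks cover stained deposits. A merely slow start looks unlikely too, since nothing changes between days one and three. I believe that sap gives less firmly attached growth on glass.

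Now put the same cell in a poplar. It meets lignified cellulose walls, pits and vessel ends, with fresh sap continually arriving. Attachment that depends on plant polymers would be missed in our wells, while rich medium might help cells stick by coating the glass. The positive control therefore doesn't show that glass stands in for wood. Loose clumps that we rinsed off might also lodge in a vessel, since intact pit membranes generally pass water and stop bacteria.

Flow changes the accounting as well. In a closed well, suspended cells stay and multiply until we pour them away. In a stem they are carried onward, while attached cells remain and keep being fed. Even a small attaching minority could become most of the local population. And 8% of the area is not 8% of the cells, so I cannot turn it into a model parameter. The risk of choosing the wrong representation seems substantial, and it would shift where the model removes amino acids.

I would leave the choice open and next perfuse inoculated poplar stem segments with filtered sap at a natural flow rate, alongside uninoculated segments. At one and three days I would count cells in the outflow and those retained in the wood. If retained cells dominate the population within the segment, I would model a stationary sink, whatever the glass showed.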